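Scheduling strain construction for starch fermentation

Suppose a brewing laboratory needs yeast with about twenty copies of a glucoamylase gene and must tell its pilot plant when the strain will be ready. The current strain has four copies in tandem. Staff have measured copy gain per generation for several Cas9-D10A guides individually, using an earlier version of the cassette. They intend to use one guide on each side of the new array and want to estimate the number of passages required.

The schedule depends chiefly on which guides are paired. Adding the two highest individual rates gives an unreliable forecast, because strong nicks at both boundaries may yield little extra expansion or stop it entirely. An unequal pair can be considerably faster than its individual rates suggest.

Strength must first be reassessed in the new cassette, as altered spacing may change it. The strongest guide is then matched with an opposite-side guide about a third to half as active. A very weak guide also deserves testing, since poor solo activity does not rule out a valuable partner. These recommendations rest on only a few yeast arrays and guide combinations.

A three-day pilot supplies the forecast. Triplicate cultures of each pair are grown alongside single-guide and guide-free controls, and the qPCR copy increase is divided by the number of doublings. For the fastest pair, the generations required are approximately (20 − 4) / measured rate. Dividing by doublings per passage gives the passage count.

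Copy number should be rechecked along the way, as the rate may change. Final clones are chosen by starch breakdown, which may peak below twenty copies.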